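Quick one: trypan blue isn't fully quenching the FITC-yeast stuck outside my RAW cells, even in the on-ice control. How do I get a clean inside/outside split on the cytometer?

The likeliest problem is weak quenching conditions. Resuspend the cells in about 1 mg/ml trypan blue in cold citrate-buffered saline at pH 4.4, since acid also dims FITC. Read each tube within a couple of minutes, without washing.

Test yeast alone first. If they stay bright, use heat-killed yeast, because live ones exclude the dye, and label with less FITC. If they go dark, your control may contain internalised yeast, so prechill everything and add 10 µM cytochalasin D.

For the cleanest split, skip quenching. Biotinylate the FITC-yeast, then stain the unfixed cells on ice with streptavidin-Alexa Fluor 647 after uptake. Cells positive only for FITC have internalised their yeast, while double positives carry surface yeast and may have both. Omit trypan here, as it fluoresces red.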